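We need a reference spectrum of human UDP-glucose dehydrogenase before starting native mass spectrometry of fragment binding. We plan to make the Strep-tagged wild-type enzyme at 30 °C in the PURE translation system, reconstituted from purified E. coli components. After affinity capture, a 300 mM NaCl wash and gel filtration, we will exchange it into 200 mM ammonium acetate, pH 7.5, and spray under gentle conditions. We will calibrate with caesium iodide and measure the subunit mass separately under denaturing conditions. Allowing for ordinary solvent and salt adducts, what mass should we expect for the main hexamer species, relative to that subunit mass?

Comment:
We can start from six times the subunit mass and ask what could ride along in the native spectrum yet disappear on denaturation. The serious candidate is a bound nucleotide. This enzyme binds UDP-glucose and NAD(H), and holds its feedback inhibitor UDP-xylose tightly, so protein taken from cells could carry ligand through purification. Six UDP-sugars would add a little over 3 kDa.

But our protein never sees a cytoplasm. PURE supplies translation machinery, amino acids, nucleoside triphosphates and an energy regeneration system, with no pathway for making UDP-sugars and no added NAD. Trace carryover with the purified components is unlikely to fill many sites. UTP and some UDP will be present, but they lack the sugar contacts, and we would expect the salt wash, gel filtration and buffer exchange to remove them. Without substrate and cofactor, we also have no route to a trapped catalytic intermediate.

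What about the chain itself? PURE normally lacks deformylase and methionine aminopeptidase, so we may retain formylmethionine and differ from the sequence prediction. That modification and the Strep tag are both already included in our measured subunit mass. Any truncated chains that survive purification should form minor species, which we could recognise from the denatured spectrum.

We should also ask whether the spray will represent what is in solution. The enzyme is a trimer of dimers, and dilution or transmission favouring smaller ions could make dimers and tetramers prominent. That changes peak heights without changing the hexamer's mass. Wild-type protein needs no ligand or structural metal to assemble, so we have no reason to think that the surviving hexamers are a specially loaded subset. Gentle conditions will leave some solvent and salt attached, giving the slight excess already allowed for.

We therefore expect, with good confidence, an unliganded hexamer at six times the measured subunit mass, roughly 340 kDa depending on the tag, and we will use that as our apo reference for fragment binding.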